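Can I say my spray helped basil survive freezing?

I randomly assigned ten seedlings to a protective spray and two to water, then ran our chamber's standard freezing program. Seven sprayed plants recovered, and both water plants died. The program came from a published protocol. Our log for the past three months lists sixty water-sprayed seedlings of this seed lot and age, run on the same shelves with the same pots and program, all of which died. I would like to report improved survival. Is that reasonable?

Yes, it is. Two controls would be a problem if your only reason to expect death were the published protocol. Such claims can rest on one or two plants, and if untreated plants often survive in your chamber, a useless spray gets credit for them. Your log settles that question, because it holds many recent controls from the same setup.

When all n untreated plants die, the one-sided 95% upper bound on their survival is 1 − 0.05^(1/n). With sixty, it is just under 5%. Now check your conclusion at that bound. Ten plants with a 5% chance each would yield half a survivor on average, and the binomial probability of seven or more is below one in a million, assuming they respond independently. Your two concurrent controls also died, which is consistent with the chamber running as usual.

Go ahead and report that the spray improved survival under this program. Give the treated, concurrent and logged counts separately so readers can see what supports the comparison. Keep the claim to survival unless you also measured tissue damage.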